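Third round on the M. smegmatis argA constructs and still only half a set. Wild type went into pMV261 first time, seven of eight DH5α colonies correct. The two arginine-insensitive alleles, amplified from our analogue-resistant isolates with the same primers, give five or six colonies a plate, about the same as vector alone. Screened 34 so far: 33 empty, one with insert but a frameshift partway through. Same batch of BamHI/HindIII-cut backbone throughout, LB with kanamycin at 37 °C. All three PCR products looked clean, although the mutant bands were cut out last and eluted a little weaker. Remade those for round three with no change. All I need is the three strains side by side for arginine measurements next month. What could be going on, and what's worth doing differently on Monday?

My best bet is that the mutant alleles are toxic in E. coli. The hsp60 promoter is active there, and feedback-resistant ArgA on a multicopy plasmid could drain acetyl-CoA and glutamate, even on LB. Easy wild-type cloning and a lone, frameshifted mutant both fit, though they don't prove it. UV damage during band excision comes second, especially if the remade bands were also cut last.

Check that neither mutation creates a BamHI or HindIII site, then stop screening the old plates. Have electrocompetent M. smegmatis ready so you can bypass E. coli on Monday:

- Prepare all three inserts without UV, using column cleanup or blue light, and ligate at a measured 3:1 molar ratio. Dephosphorylate the backbone to reduce empties.
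- Electroporate scaled-up, desalted mutant ligations straight into M. smegmatis, using a few hundred nanograms each, with your wild-type plasmid and a vector-only ligation as controls. Ligations transform poorly, so plate the whole recovery on 25 µg/ml kanamycin. Expect few colonies after three to five days, and screen by PCR across a vector-insert junction to exclude chromosomal argA.
- As a backup, put a little of each ligation into DH5α at 30 and 37 °C, wait two days and pick the small, late colonies. A strain that lowers copy number, such as EPI400, may also help, but don't count on either.
- To test the cause, clone each in parallel into a vector with no promoter facing the insert. Intact mutants there but not in pMV261 point to toxicity, failure in both points to the DNA, and success in both at 37 °C suggests it was handling.

Given your deadline, request a tetracycline-inducible mycobacterial vector now, since constitutive expression may trouble M. smegmatis too. Switch if this round fails, and move all three alleles so that they stay comparable. Whichever route works, sequence the promoter and whole insert from the final strains, because toxicity favours inactive versions and the hsp60 region is prone to deletions. Use PCR products, since rescuing plasmids into E. coli risks the same problem. Freeze two or three independent clones of each immediately.

As a fallback, measure arginine in the two resistant isolates alongside their parent. That gives you a comparison next month, although other mutations could contribute to any difference.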